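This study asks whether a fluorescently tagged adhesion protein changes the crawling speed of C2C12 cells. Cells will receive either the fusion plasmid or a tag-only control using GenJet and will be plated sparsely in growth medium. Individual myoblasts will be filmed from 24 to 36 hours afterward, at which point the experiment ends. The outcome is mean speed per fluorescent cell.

The standard GenJet procedure treats cells in suspension, and its drawback is that C2C12 cells fuse poorly afterward. Experiments requiring myotubes therefore call for transfection of an attached, almost confluent culture, followed by differentiation that day. Our measurements end with single, undifferentiated myoblasts, so that drawback does not apply. We will use the manufacturer's suspension procedure for both plasmids and track attached fluorescent cells under identical inclusion rules. Speeds will be averaged within each independent transfection, and those averages will be compared between the fusion and the control.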